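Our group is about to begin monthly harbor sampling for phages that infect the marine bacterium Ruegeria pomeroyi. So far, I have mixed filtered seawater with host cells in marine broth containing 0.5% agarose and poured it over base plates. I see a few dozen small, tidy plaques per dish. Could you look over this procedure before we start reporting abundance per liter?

Change the top layer to 0.3% bacteriological agar before the survey starts. Gels of 0.5–0.75% can put abundance estimates several times too low, even when the plates look tidy. Simply thinning your agarose may fall short, as it can still recover fewer phages than equally thin agar, in plaques half the size across or less. I cannot promise the same effect in marine phages, so split one water sample among replicate 0.2%, 0.3% and 0.5% agar overlays. Confirm that counts flatten by 0.3%, then use that recipe every month.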